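Mass spectrometry is used to locate where the small protein ubiquitin attaches to others. Attachments at cysteine are considered too delicate for routine preparation, but abundant ones can be identified after boiling and digestion if reducing agents are omitted. Only some molecules need survive. In general, an apparently destructive procedure need not abolish a readout.

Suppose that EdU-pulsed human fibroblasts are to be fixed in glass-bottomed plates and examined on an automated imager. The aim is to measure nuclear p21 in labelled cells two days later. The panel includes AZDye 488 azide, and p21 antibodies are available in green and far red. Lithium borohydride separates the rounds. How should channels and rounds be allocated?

Any allocation that uses a colour twice assumes that processing extinguishes its first occupant, yet a strong signal may remain readable. Clicked EdU is the counterpart of the abundant attachment, and bleaching of the sample preparation. Here, though, the survivor would contaminate another measurement, exaggerating p21 and suggesting arrest in cells that had replicated.

Clicked AZDye 488 remains bright after repeated borohydride in mouse paraffin sections, although related antibody dyes fade. With the mechanism unknown, persistence in cultured cells is a suspicion. Test one clicked well, dividing its background-subtracted intensity after bleaching by that before, at matched settings.

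Unless that ratio is near zero, reserve green from the click onward and detect p21 in far red. Any antibody needing green should be imaged, bleached and confirmed dark before the click, which earlier borohydride does not noticeably impair.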